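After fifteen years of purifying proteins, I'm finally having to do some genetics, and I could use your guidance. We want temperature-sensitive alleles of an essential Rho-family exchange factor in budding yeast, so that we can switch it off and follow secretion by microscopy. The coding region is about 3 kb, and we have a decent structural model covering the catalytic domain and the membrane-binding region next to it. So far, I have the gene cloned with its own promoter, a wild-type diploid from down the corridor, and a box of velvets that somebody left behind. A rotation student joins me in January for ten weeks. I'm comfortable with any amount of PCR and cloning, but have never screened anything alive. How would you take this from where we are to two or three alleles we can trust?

I'd use error-prone PCR and plasmid shuffling, and build the strain before January. Delete one copy in the diploid with kanMX, introduce your gene on a URA3 CEN plasmid, sporulate, and get help dissecting tetrads. Keep a G418-resistant haploid that grows on 5-FOA (1 g/l, which selects for URA3 loss) only when given the gene on a LEU2 CEN plasmid.

Mutagenise the catalytic domain at two or three changes per kb. Cotransform with the LEU2 construct gapped across that region, leaving at least 50 bp overlaps for yeast to recombine. Aim for 5,000 to 10,000 colonies, about 250 per minus-leucine plate, at 25°C. With washed, autoclaved velvets, replicate onto 5-FOA, then onto plates at 25°C, 35°C and 37°C. Keep colonies that grow at 25°C and fail on either warm plate. If over half die on 5-FOA, reduce the mutagenesis.

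Allow four weeks for screening and three for recovering plasmids, retransforming and sequencing. If hits are scarce, include the membrane-binding region or substitute buried hydrophobic residues chosen from your model. Keep both warm plates, since lipid-binding mutants can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2, though yours may not.

Integrate the best few at the native locus, which may outlast the rotation, then spot at 25, 30, 35 and 37°C. Trust those that grow and secrete normally at 25°C, are rescued by the wild-type gene, and fail quickly at the temperature where they grow worst. Plates don't reveal speed, so check GFP-Sec4 within 15 to 30 minutes of shifting, always beside wild type, because heat alone briefly depolarises cells.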